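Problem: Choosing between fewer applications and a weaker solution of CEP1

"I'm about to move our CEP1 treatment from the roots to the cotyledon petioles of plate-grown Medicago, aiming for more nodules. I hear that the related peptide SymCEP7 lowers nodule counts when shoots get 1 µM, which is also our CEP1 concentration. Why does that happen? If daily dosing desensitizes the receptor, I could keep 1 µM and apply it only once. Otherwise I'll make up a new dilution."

Cause: The reason for the inhibition is unknown. Low shoot doses of SymCEP7 need the CRA2 receptor to promote nodulation, but this does not show that high doses desensitize it. Roots might require more peptide because the endodermis restricts its passage to the shoot, although that idea is unproven and would not explain the inhibition.

What is established is the SymCEP7 dose response on Medicago plates. Petiole application increases nodule number from 10 pM to 10 nM, has no measurable effect at 100 nM and decreases it at 1 µM, the very dose that helps on roots. CEP1 may or may not reverse in the same way. Nothing here supports counting on a single strong application.

Action: Make the new dilution, because 10 nM CEP1 on shoots does promote nodulation in Medicago. Dilute your solution 1:100 in sterile water and filter it. Apply 10 µl to the petioles no later than inoculation, keep it topped up each day for five days, and compare nodule counts with water-treated plants at 14 days.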